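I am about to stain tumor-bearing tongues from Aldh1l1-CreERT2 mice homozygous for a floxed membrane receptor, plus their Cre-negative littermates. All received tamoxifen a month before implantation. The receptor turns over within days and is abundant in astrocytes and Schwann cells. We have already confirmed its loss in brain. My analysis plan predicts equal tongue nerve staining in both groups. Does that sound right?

Change your prediction to lower nerve staining in the Cre-positive mice. Aldh1l1 colocalizes with S100-positive Schwann cells in tumor-bearing tongue, and this astrocyte driver can deplete a floxed protein in tongue nerves. Your receptor has had ample time to turn over.

Verify the Aldh1l1/S100 overlap in your sections. Then select bundles using an independent marker and compare background-subtracted glial receptor intensity, with each mouse contributing one value. Partial loss is compatible with successful targeting. The precedent involves just one protein, so leave the size of the decrease open.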